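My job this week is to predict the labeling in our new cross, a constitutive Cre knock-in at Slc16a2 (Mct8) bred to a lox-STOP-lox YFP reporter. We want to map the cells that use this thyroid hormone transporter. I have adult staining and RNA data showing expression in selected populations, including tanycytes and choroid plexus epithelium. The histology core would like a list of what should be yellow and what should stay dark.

A list copied from the adult data would call many cells negative that will almost certainly be yellow. YFP here records whether a cell or any ancestor ever recombined the reporter. Even a perfectly clean direct reporter in adults could not tell me that history.

I keep Tnfrsf17 (BCMA) in mind. Adults express it only in antibody-secreting cells, but embryos transcribe it briefly at the 4- to 8-cell stages, and its constitutive Cre labels the whole body.

First, then, I need embryo transcriptomes, read one stage at a time: oocyte, zygote, two cells, four cells, eight cells, morula and blastocyst. I must keep going through implantation and early post-implantation development. That matters most here, because Slc16a2 peaks around day 5.25. Its constitutive Cre leaves blastocysts dark and labels virtually everything by day 10.5. The peak is the probable cause, although that link is inferred from separate expression data.

Second, I will write the prediction accordingly. The core should expect nearly universal YFP and should not count on any tissue in a carrier as a negative control. Anyone borrowing this driver for a floxed gene should allow for deletion throughout the animal.

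Third, I will check our exact line before we expand it. From the first litter I want brain, blood and skeletal muscle, with matching samples from reporter siblings lacking Cre. If only carriers are broadly yellow, embryonic activity is the likely explanation. If noncarriers are yellow too, I will investigate parental germline recombination or Cre carried over from the mother.

Finally, our map needs another tool. A direct reporter would show recent expression. Adult induction of CreERT2 also gives specific labeling at this locus, though I would still validate our stock and include uninduced mice.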